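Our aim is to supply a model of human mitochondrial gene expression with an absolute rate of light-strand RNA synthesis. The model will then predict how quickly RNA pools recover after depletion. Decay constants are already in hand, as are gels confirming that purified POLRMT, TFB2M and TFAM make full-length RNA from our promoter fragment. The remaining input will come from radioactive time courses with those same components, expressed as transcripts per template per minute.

We will prime every reaction with excess RNA trinucleotide matching +1 to +3, labeled at its 5′ phosphate. This homopolymer extends cleanly, whereas the dinucleotide slips or forms a dead-end product, and the seemingly safer +2 to +4 trimer is a weak primer. Either alternative should depress the synthesis rate and distort predicted RNA levels, with no established correction factor. After confirming run-off length, we will multiply total primer concentration by the run-off share of all lane counts, free primer included. The linear slope against time, divided by template concentration, will enter the model as the rate of primed synthesis.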